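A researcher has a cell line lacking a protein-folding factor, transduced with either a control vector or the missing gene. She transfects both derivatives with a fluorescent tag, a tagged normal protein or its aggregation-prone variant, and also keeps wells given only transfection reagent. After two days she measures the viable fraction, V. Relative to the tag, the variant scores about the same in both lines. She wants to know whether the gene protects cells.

Question 1: Do matching scores show that the gene is irrelevant?

No. The tag itself may kill the deficient cells, lowering their denominator and masking both vulnerability and rescue.

Question 2: What should she calculate first?

She needs V(construct) / V(reagent only) within each line, for the tag and normal protein as well as the variant.

Question 3: Which baseline should she report?

If the tag scores near one everywhere, it can serve. Otherwise, she should keep the reagent baseline and display the controls alongside the variant. Control toxicity that rescue removes suggests protection against expression stress generally.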